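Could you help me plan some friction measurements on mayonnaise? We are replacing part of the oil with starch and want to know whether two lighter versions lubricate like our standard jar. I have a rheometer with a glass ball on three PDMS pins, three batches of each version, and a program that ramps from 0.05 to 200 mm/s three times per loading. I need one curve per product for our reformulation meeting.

Build each product's curve from the opening ramp of freshly loaded mayonnaise. Sliding may break the emulsion and coat the contact with oil, making subsequent ramps more slippery. Your versions may break down to different degrees, so pooling ramps could make a poor match look convincing.

Take several new portions from every batch. Clean the contact between them, rest each for the same time, and start without a preliminary rub. At each speed, average ramp one within each batch, then report the mean and standard deviation across batches. Process ramps two and three individually in the same way.

Those later curves tell you about shear stability. For each portion, subtract the third low-speed friction peak from the first and divide by the first. Also look for peak narrowing, and for a dip in the unsmoothed opening ramp that could signal breakdown already under way.

Support for this comes mostly from model cheese spreads, so check your mayonnaise under a microscope before and after sliding. A Newtonian oil on new pins will reveal whether the surfaces themselves drift.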